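An expectation learned on one class of things makes the next class seem more alike than it is. Take calcium imaging. Carry your brightness norms over to a faster indicator, whose brief peaks can slip between frames, and you will expect too much signal and call healthy mice impaired.

Or take modelling brain vessel malformations in newborn mice. Choose a gene dose by the standards of reaching many cells, and you get dozens of lesions instead of a few, since each needs only a rare event. Both estimates stay too near their origins.

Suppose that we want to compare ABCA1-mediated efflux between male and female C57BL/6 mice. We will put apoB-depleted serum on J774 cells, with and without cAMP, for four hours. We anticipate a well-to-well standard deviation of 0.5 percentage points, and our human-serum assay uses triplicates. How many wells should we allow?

Those triplicates, like the brightness norm and the dose, assume a size from elsewhere. Human serum gives a substantial ABCA1 signal, so we would overrate our precision and could miss a sex difference.

With mouse serum, plan for about 1 point, range 0–2, out of 10–12%. Triplicates give the treated-minus-untreated difference a standard error of 0.4 points, nearly half that signal. Six wells per condition give about 0.3, and twelve give 0.2. Run a mouse pilot, choose both well and animal numbers from its variation, and compare the sexes with animals as your replicates.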